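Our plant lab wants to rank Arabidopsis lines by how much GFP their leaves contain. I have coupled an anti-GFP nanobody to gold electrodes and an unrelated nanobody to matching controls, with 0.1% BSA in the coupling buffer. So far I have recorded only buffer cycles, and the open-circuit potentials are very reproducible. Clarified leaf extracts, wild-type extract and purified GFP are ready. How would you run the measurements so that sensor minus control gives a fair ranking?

Condition every sensor and control in 10 nM lysozyme in 1× PBS, overnight at 4 °C, before applying extract. Leaf proteins may lift the control's potential without remaining attached, even with BSA present during coupling. Your buffer cycles cannot show this, and subtraction would make GFP look more abundant if binding lowers potential, or scarcer if it raises it.

Next morning, wash in PBS and leave the electrodes in blank extraction buffer for 15 minutes at room temperature. Use 0.001× PBS for rinsing and baseline recording, and again after each 15-minute extract incubation at physiological ionic strength.

The treatment is unproven for leaf extract. Run wild-type extract and the complete GFP series over spare controls, with and without conditioning, and require conditioned shifts no larger than blank variation. Individual sensor traces should follow GFP concentration and stay flat in wild-type extract. Score detection at three standard deviations beyond the extract-exposed control mean, in GFP's direction.

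GFP is acidic and may associate with positively charged lysozyme. If that interferes, find another dilute protein blocker that steadies controls while sparing the GFP response.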